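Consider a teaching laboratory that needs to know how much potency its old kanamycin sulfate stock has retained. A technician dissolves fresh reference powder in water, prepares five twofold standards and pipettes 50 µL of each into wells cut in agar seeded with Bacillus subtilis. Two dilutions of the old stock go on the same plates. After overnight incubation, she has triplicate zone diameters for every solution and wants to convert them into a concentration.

Zone size measures dose only over a range in which more compound gives more clearing. A hydrophobic peptide applied in an organic solvent can leave that range, giving its widest zone at a modest dose and none at ten times as much. How often this happens is unknown, so such peptides are tested over several orders of magnitude.

Kanamycin sulfate, however, is freely soluble and was applied in water. There is no reason to search for an upper limit to its activity, and the ordinary standard curve is appropriate.

Calculate each zone's width as x = (zone diameter − well diameter)/2. Plot x² against the logarithm of concentration C for the standards, check that the points follow a line, and fit x² = a + b log₁₀ C. For each dilution of the old stock, calculate C = 10^((x² − a)/b) and multiply by the dilution factor, using only zones bracketed by the standards. Average the estimates and divide by the labeled concentration to obtain the fraction of potency remaining.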